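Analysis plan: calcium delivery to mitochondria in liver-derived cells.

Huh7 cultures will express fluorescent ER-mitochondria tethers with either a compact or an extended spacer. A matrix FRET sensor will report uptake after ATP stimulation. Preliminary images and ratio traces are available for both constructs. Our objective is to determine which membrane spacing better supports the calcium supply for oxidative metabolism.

The natural first move is to rank responses in equally bright, otherwise normal cells. However, existing contacts may conceal a weak construct, and a spacer may change both targeting and mitochondrial distribution.

We will therefore test each tether and a non-bridging control with native tethering intact and depleted. ACBD5 is the target for peroxisomes, but mitochondria need their own, so we will deplete PTPIP51 and verify protein loss and reduced contact. The primary test will be the tether-by-depletion interaction, with independent transfections as replicates.

For every cell, we will quantify tether fluorescence on mitochondria and mitochondrial distance from the nucleus. We will repeat the comparison within the range shared by both constructs. If there is no shared range, spacing cannot be separated from localization.

Resting ratio, peak and rise will be reported alongside cytosolic recordings. A spacing claim will require distinct gaps in electron micrographs, with similar targeting, position, contact extent and cytosolic signals. The rationale comes from sparse peroxisome evidence, so a pilot will check whether it carries over.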